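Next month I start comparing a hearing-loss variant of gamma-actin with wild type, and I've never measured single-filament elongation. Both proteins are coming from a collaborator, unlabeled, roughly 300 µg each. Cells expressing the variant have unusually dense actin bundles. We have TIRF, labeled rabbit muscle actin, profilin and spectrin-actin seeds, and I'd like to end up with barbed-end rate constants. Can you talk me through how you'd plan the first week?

I'd measure wild type first, then compare both side by side. Spend two days practicing with rabbit actin on PEG chambers with anchored spectrin seeds, aiming for roughly 10 subunits/µM/s.

On day three, clarify a little gamma-actin in G-buffer (100,000 g, 30 minutes) and remeasure its concentration. Convert to Mg-actin just before use. Each 50 µL reaction at 1 µM takes only 2 µg.

Then run 0.5, 0.75, 1 and 1.5 µM with 10% labeled actin, imaging every five seconds and tracing 20 filaments each. Plot subunits per second (370 per µm) against concentration. The slope gives the on-rate constant, and the negative intercept roughly estimates the off-rate.

Repeat one concentration with 5% label, since rabbit actin could mask differences. Save profilin for week two, and test bundling and disassembly if elongation matches.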